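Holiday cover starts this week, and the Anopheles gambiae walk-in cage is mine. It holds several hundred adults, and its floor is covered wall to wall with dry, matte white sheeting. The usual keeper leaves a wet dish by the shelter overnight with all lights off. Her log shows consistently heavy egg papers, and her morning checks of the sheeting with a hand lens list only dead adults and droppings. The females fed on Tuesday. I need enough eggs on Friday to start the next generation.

Does anything in her routine need changing? A walk-in cage left completely dark makes me pause, because over a reflective metal floor these mosquitoes often lay outside the dish. The likely explanation is that the shine passes for water. In that kind of cage I would leave a weak lamp pointing at the dish, close to the shelter, right through the night.

This floor, though, is entirely covered in matte sheeting, so there is no exposed metal to attract them. Dark eggs would show against the white, and her inspections turn up none, while the papers are full. The eggs are going where we want them, and a lamp would have nothing to fix.

I will follow her routine. On Thursday before dusk, I will soak a sponge, put it in the Petri dish, cover it with filter paper and leave it in the usual spot. The lights can go off as normal. On Friday morning I will lift out the dish, do the regular floor check and set the eggs up to hatch.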